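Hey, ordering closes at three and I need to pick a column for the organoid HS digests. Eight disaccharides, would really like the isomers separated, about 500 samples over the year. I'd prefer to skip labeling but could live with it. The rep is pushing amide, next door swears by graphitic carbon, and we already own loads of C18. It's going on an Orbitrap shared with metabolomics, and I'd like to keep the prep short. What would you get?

I'd get the graphitic carbon, 100 × 2.1 mm, 3 µm, with guards. It's your best chance of separating the isomers without labeling, and you already own the fallback.

1. On carbon, start with 10 to 20 mM ammonium bicarbonate around pH 9, at 0.2 mL/min, running from about 2 to 50% acetonitrile over 20 minutes in negative mode. Once you have the digest, prep is just a 3 kDa spin filter. Choose regenerated cellulose, since polyethersulfone can leach polymers. Retention can drift and the trisulfated disaccharide can stick, so dedicate the column, wash with 80% acetonitrile each run and inject standards every ten samples.

2. C18 with AMAC labeling is better if your organoids yield very little HS or carbon proves temperamental. It resolves all eight with ammonium acetate and methanol. Give the dried digest 10 µL of 0.1 M AMAC in 17:3 DMSO/acetic acid for 15 minutes, then 10 µL of fresh 1 M sodium cyanoborohydride in the hood, and incubate for two to four hours at 45 °C.

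3. Amide makes sense if sulfation level is enough, but positional isomers often overlap. If you choose it, add EDTA after digestion in excess of any calcium, which may otherwise degrade the separation.

Avoid ion-pairing amines on the C18, because they linger and would spoil the metabolomics runs. When the column arrives, run all eight standards and check both 2S/6S isomer pairs and trisulfated recovery before committing samples. Keep the source gentle, since sulfate loss mimics the less sulfated species.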